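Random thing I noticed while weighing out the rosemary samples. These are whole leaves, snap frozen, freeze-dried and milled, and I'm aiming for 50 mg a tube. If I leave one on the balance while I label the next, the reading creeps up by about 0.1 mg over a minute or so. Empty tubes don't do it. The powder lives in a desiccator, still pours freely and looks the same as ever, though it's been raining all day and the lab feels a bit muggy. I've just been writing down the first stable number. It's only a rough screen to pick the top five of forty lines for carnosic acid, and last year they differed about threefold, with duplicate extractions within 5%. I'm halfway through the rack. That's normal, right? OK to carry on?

Yes, that's normal, so carry on. Freeze-dried leaf powder picks up moisture from the air, especially on a muggy day. A gain of 0.1 mg in 50 mg is only 0.2%, far below your 5% spread between duplicates and negligible against threefold differences between lines.

Keep taking the first stable number, and don't reweigh the ones you've done. Just cap each tube as you go and close the stock between samples, since carnosic acid keeps better dry.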